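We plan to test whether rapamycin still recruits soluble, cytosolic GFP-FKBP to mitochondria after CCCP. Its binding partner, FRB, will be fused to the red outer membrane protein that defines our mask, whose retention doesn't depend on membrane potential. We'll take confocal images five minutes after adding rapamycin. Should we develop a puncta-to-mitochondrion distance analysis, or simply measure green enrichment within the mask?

Many would worry about losing the marker on depolarization, but yours stays put without a potential. A subtler question is whether the score demands anything beyond recruitment, since that is how true positives disappear. A growth assay, for example, misses fungal spores that are alive but arrested. With CCCP, Ral GTPases can similarly escape a mask by gathering on vesicles next to mitochondria.

For that to happen, something has to hold the recruited protein a visible distance away. Your probe has no carrier vesicle, and it binds the very molecule that draws the mask. The two colours will be nanometres apart, far below confocal resolution, so recruitment necessarily produces overlap.

Use within-mask enrichment. Divide mean green intensity in the mask by the whole-cell mean, and compare the rise after rapamycin with and without CCCP across independent experiments.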